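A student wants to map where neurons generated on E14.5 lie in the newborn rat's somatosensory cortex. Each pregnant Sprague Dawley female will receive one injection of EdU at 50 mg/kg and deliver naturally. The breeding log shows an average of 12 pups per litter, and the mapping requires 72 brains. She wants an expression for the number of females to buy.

An untreated dam delivers L pups on average. EdU enters embryonic DNA and can damage cells over later divisions, leaving a fraction r of those pups. Thus n dams yield n × L × r, and averaging N pups requires n = N/(L × r).

Dividing 72 by 12 assumes r = 1, which can fail above about 25 mg/kg. At 10 to 25 mg/kg, r stays near one and neurons still label clearly. She should therefore reduce the dose first, then add a margin to six dams for ordinary variation. The boundary is uncertain, so she should check her first litters against the log.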